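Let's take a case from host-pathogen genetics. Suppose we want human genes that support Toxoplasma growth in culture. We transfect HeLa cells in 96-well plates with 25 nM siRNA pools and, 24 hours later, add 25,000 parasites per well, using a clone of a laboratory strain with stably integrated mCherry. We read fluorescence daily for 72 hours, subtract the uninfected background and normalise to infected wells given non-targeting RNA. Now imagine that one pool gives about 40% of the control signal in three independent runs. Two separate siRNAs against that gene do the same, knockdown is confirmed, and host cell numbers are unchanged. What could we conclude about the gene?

Red fluorescence here reports the amount of mature mCherry in the well. Only the parasites make it, and uninfected wells remove the contribution of cells and medium, so the signal broadly follows accumulated parasite mass. If the gene were irrelevant, knockdown wells should rise alongside the non-targeting controls and read near 100%.

One concern is that inserting mCherry could have changed the parasite's growth rate. However, the same clone infects both sets of wells, so a general fitness cost is shared and cannot itself produce a 60% deficit. To mislead, the insertion would have to create a specific dependence on this host gene that the parental strain lacks. That is possible, but unlikely for an ordinary fluorescent reporter. Likewise, knockdown would have to cut fluorescence per parasite by more than half while leaving multiplication intact to explain the result optically, which is improbable for a stably integrated marker.

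The other concern is that the RNA treatment harms the host independently of its target, since fewer cells would support fewer parasites. Unchanged host numbers exclude substantial cell loss, and the non-targeting control accounts for transfection. An off-target effect would have to be shared by two different sequences and give a similar reduction with each, making it much less likely than the confirmed knockdown as the cause.

The reasonable conclusion is that the gene supports Toxoplasma growth in HeLa cells: depleting it lowers parasite burden, as measured by fluorescence, by about 60% under these conditions. Because 72 hours can span more than one lytic cycle, the assay does not say whether invasion, replication, egress or reinvasion is affected, nor whether the gene acts directly or is essential. Invasion assays and counts of parasites per vacuole at about 24 hours would help locate the step, and rescue with an siRNA-resistant construct would strengthen the assignment.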